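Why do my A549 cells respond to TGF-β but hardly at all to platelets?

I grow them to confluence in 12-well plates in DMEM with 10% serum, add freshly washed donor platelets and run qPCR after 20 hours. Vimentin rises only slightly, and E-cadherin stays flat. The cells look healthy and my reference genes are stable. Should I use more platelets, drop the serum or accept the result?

Before any of those, titrate EGTA. The roughly 1.8 mM calcium in DMEM can weaken induction, probably because platelets activate on their way to the cells. Extra platelets would meet the same calcium, and removing serum leaves it largely in place.

1. Keep washed platelets at room temperature at 2–4 × 10⁸/mL in PBS containing 0.2% disodium citrate and 1% BSA.
2. Give each confluent well 440 µL of fresh medium.
3. Assign wells to 0, 1, 1.5, 2, 2.5 or 3.5 mM EGTA. Your best guess is 2 mM, which roughly matches the calcium. Do not simply use an excess, as more than 3 mM can nearly wipe out induction.
4. Add the EGTA immediately before the platelets. Stock volume equals target concentration × final volume ÷ stock concentration, so 2 mM in 480 µL needs 9.6 µL of 100 mM stock.
5. Add platelets to about 2 × 10⁷/mL, for example 30 µL at 3.2 × 10⁸/mL. At each EGTA dose, give parallel wells platelet buffer or 20 ng/mL TGF-β instead, matching the volumes.
6. Rinse away platelets and collect RNA at 18–20 hours. For protein, add two volumes of fresh medium at 24 hours and harvest on day three.
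7. Pick the dose with the strongest platelet response that leaves attachment, baseline expression and the TGF-β response intact.
8. To test dependence on TGF-β signaling, repeat after a 30-minute pretreatment of the cells with 5 µM SB431542.

Check your starting vimentin level, since a high baseline limits fold induction. E-cadherin can persist even when vimentin climbs strongly.

The evidence behind this is thin, and early activation has not been shown directly, so let your zero-EGTA wells tell you what you gained. Titrate again if you switch media, and remember that chelation can confound aggregation or junction measurements.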